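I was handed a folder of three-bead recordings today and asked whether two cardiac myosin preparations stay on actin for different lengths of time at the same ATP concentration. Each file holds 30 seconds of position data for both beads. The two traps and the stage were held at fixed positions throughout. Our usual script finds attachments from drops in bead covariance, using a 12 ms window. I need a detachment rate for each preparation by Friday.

I should run the usual detection and keep each attachment as it is found. The thing that could have changed my mind is isometric feedback. When a trap is being steered to hold the actin still, covariance can spike for a few milliseconds in mid-attachment, making one event look like two. I would then join pieces separated by less than two windows, provided motor-bead force never came back to baseline between them.

These traps never moved, so there was no feedback. The force test would also be weak here, because a bound myosin may displace the beads little compared with their thermal motion. I could end up fusing separate bindings and inflating the lifetimes.

So I will fit two Gaussians to each file's covariance, collect passages from the unbound mean to the bound mean and back, and time their edges at the threshold of least overlap. Anything below 24 ms goes. If the remaining durations look singly exponential, each preparation's rate is 1/(mean duration − 0.024 s). I will skim the marked traces as always, then compare the rates.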